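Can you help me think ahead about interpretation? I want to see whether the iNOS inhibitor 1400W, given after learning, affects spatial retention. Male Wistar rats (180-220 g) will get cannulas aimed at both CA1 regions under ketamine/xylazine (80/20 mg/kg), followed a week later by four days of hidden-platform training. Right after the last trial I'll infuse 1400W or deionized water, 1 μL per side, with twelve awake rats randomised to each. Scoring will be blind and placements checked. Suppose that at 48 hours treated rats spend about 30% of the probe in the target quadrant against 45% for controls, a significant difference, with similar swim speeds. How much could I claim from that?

Because infusion follows the last trial, the drug cannot have affected training, and similar swim speeds argue against a motor explanation. With chance at 25%, a fall from 45% to 30% removes most of the target preference.

One concern is that deionized water is hypotonic and could disturb CA1. However, both groups receive the same small volume, and controls at 45% clearly retain the location. Vehicle injury would have to be much worse in treated rats to explain the gap, which is unlikely unless the drug solution is markedly acidic. Its pH is easily checked.

The more substantial limit is attribution to iNOS. Although 1400W is highly selective, concentrations near a cannula can be high enough to inhibit neuronal NOS, and the dose is not stated. Healthy hippocampus also expresses little iNOS, while implantation can induce it locally. These points limit the mechanistic claim but leave the drug effect intact.

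Timing also limits interpretation. Four days of training allow considerable consolidation before infusion, and inhibition by 1400W is long-lasting, so effects on late consolidation, maintenance and retrieval cannot be separated.

The result would support the claim that post-training infusion of 1400W into CA1, at this dose, impairs 48-hour spatial retention in male Wistar rats relative to vehicle, without evident swimming impairment. It would be consistent with a contribution from iNOS. Establishing that role would take an independent manipulation such as knockdown, and assigning the effect to consolidation would take a delayed-infusion group.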